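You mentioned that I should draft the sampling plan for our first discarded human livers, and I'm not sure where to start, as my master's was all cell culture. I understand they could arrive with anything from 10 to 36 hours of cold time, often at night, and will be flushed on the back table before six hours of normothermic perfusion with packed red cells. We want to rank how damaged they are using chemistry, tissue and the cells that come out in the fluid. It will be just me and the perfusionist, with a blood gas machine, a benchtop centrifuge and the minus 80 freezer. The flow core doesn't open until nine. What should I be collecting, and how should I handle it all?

Build the plan around what you can freeze or fix at night, with only blood gases read live. I'd collect the following.

- Catch the first litre of back-table effluent, recording the volume, since it can't be collected again. Mix it and keep 100 ml for cells and supernatant.
- Take 10 ml of perfusate before connection, at 15 minutes, and at 1, 2, 4 and 6 hours. Run gases, lactate and glucose. Spin the rest at 2,000 g for ten minutes and freeze four aliquots for AST, ALT, LDH and spares.
- Biopsy both lobes before perfusion and at the end. Put half in formalin and freeze half.
- Collect bile under mineral oil, recording volume, pH, bicarbonate and glucose hourly.

For cells, take extra, well-mixed perfusate at baseline, one and six hours. Don't rank on the flush alone, because badly injured livers may shed intact hepatocytes only later in perfusion and look deceptively healthy at first. That is unproven in human livers, so check which sample best tracks AST and histology.

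Lyse the red cells in the perfusate samples first. Spin all cell samples at 300 g for five minutes, wash in PBS, add fixable viability dye, wash, fix in 2% formaldehyde for 15 minutes, then wash and refrigerate until morning. Check beforehand that hepatocytes survive the lysis step and your antibodies work after fixation.

Record liver weight, cold and warm ischaemia times, donor type, steatosis and circuit additions so you can compare livers. Confirm that consent covers these samples, then rehearse once with prelabelled tubes, as the first hour is hectic for two people.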